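Cells arrive at an assay in a state set by their previous meals, and a standard protocol does not reset them. Safety testing of probiotic E. coli shows the cost. A strain that blood serum kills after growth in rich broth can multiply in that serum after growth in glucose minimal medium. Nobody knows why, but repeating the rich-broth test would only reinforce a false reassurance.

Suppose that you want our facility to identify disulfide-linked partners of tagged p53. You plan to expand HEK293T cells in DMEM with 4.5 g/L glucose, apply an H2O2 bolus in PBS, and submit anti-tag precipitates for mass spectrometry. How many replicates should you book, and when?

Your exposure is standardised, but every replicate would inherit the same diet, and so the same bias. The DMEM corresponds to the broth, and peroxide to the serum. The bacteria cannot tell us the direction, but limited blot evidence does: high-glucose cells yield almost no p53 complexes after a bolus, probably because glucose fuels disulfide removal. PBS does not bring them back. You could pay for many replicates and wrongly conclude that p53 has no such partners.

Please book after a pilot. Grow cells in DMEM with 1 g/L glucose, and add the peroxide in that medium too. The adaptation time is unsettled, so compare overnight with several days. Include high-glucose cultures, untreated controls in both media, and 200 µM diamide for 15 minutes. Block thiols before lysis, and look for high-mass bands that collapse on reduction. Then use the variation among independent low-glucose cultures to choose your replicate number, and allow each the same adaptation period.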